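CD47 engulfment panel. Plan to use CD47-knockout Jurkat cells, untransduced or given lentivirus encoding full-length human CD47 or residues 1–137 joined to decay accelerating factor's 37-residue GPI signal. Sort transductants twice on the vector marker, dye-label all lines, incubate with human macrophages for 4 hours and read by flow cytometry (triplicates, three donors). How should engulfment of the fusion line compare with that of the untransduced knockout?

The obvious expectation is that the fusion line will be engulfed less than the untransduced knockout. CD47 restrains phagocytosis by binding SIRPα on the macrophage through its extracellular immunoglobulin domain, which residues 1–137 retain. The inhibitory signal then runs through SIRPα's cytoplasmic tail and the phosphatases it recruits. The target cell mainly needs to display the ligand, and a lipid anchor can do that.

This would be undone if replacing the five transmembrane helices left the protein trapped inside the cell. Sorting on the vector marker selects for transduction, so it would not exclude this, and a line with no surface CD47 would behave like the knockout. For that to happen, however, the domain would have to misfold or the anchor signal would have to go unprocessed, and neither is likely. The construct keeps CD47's own signal peptide for entry into the endoplasmic reticulum. Its immunoglobulin domain folds and binds SIRPα without the helices, even as a soluble protein. The last 37 residues of decay accelerating factor are a standard, portable signal for sending such domains to the plasma membrane, and Jurkat cells normally make and display GPI-anchored proteins. Delivery also need not be perfect for the fusion to offer more protection than no CD47 at all. Differences in surface density or binding strength could affect how closely it matches full-length CD47, but they are unlikely to erase its advantage over the knockout.

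The straightforward expectation therefore holds. The percentage of macrophages that take up target dye should be lower with the fusion line than with the untransduced knockout, probably approaching the level seen with full-length rescue. Absolute uptake will vary among the three donors, so compare the lines within each donor, where the GPI-anchored domain should consistently reduce engulfment.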